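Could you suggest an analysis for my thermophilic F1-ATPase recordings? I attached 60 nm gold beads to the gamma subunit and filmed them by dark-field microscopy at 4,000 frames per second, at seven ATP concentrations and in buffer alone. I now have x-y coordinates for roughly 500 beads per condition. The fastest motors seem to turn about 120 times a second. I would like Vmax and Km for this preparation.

Use each bead's directional power spectrum both to decide whether it rotates and to measure its speed. Picking visible rings can discard most real rotors and favor slow ones. Vmax could fall by something like a fifth while Km and the fit look normal. Angle tracking on the remaining blobs also reads low, because false center crossings lose turns.

Remove bead pairs and jumping tracks, then compute the two-sided power spectrum of x + iy. Call the power in the motor's direction F and the reverse power R. Calculate sum(F − R)/sum(F + R) up to 2,000 Hz, starting at the lower of 10 Hz or 5% of the typical rotation rate.

Fit a Gaussian to F − R during the longest spinning stretch. Its center is the speed. Require scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference area. Tighten these until almost no buffer-only beads pass, then average by concentration and fit Michaelis-Menten kinetics.

Evidence for the bias's size is limited, so compare spectral speeds between your rings and your other rotors.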